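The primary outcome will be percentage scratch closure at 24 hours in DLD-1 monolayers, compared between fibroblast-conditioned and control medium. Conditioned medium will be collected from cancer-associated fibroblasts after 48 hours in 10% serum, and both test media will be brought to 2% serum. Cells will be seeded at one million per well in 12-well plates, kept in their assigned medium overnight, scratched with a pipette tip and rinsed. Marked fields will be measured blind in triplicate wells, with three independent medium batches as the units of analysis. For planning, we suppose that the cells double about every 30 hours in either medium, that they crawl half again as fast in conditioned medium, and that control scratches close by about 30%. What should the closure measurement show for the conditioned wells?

Conditioned wells should show roughly 45% closure at 24 hours, against 30% in controls, and the difference will be read as faster migration.

While a scratch remains open, the area recovered is approximately proportional to how far its edges advance. For scratches of similar starting width, edges moving half again as fast will cover about half again as much of the gap. At 45%, the two sides are still well apart, so complete closure will not compress the difference.

Cell division can also help fill a scratch, and a 30-hour doubling time allows up to roughly a 1.7-fold increase in cell number over the assay. To create a false migration effect, however, division would have to be faster in conditioned medium. Here the doubling time is the same in both media, including during the overnight pretreatment, and both contain 2% serum. The groups should therefore start at similar density and gain cells equally. Any shared contribution from growth could put the conditioned value a little below 45%, but would not produce the difference between groups.

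Closure will be calculated for each marked field as the loss of open area divided by its starting area. Fields and triplicate wells will be averaged to give one value per condition for each medium batch, and the three paired differences will be reported with their mean and confidence interval. A consistent gain of around 15 percentage points will indicate that fibroblast-conditioned medium increases DLD-1 migration.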